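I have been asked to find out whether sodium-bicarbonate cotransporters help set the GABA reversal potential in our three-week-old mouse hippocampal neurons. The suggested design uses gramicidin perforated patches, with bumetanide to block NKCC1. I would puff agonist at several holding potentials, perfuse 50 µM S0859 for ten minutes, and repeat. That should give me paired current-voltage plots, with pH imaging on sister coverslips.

My measurement needs a GABA-A current, and this treatment takes it away. In mature hippocampal cultures, 50 µM S0859 abolishes spontaneous GABA-A currents, with onset in 2–4 minutes. Puffing agonist will not get around that, because the block is postsynaptic. I would be fitting a reversal potential to strongly suppressed responses.

The drug might act on the receptors themselves, or transport inhibition might reduce the currents through pH or anion gradients. The target is unknown, and my readout is confounded either way. The imaging cannot rescue it, since a pH change and GABA-A block can occur together. Vehicle and washout would only show that the drug was responsible.

Could I use less? Whether lower concentrations cause the block is not established, so I would have to check. I would add 1 µM tetrodotoxin to stop spiking, apply 30 µM isoguvacine focally, and record responses before and during S0859. I would use our own cultures, the proposed dose and the full ten minutes. If responses fell, the drug could not establish a role for the transporters. If they held, this confound would be unlikely, but I would still need an independent manipulation to agree.

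Deleting NBCe1 gives me such a manipulation, and the neurons still respond to isoguvacine. The mice die young, so I need embryonic cultures, with wild-type littermates for comparison. I should not count on a shift. Although KCC2 phosphorylation is altered in these neurons, resting pH and the GABA reversal potential with NKCC1 blocked resemble wild type. Other isoforms remain, so finding no difference would not exclude the whole family.

I will drop the 50 µM experiment and propose the littermate comparison, explaining that limit. Any change we see with unchecked S0859 will be reported as a drug effect for which loss of GABA-A signalling has not been ruled out.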